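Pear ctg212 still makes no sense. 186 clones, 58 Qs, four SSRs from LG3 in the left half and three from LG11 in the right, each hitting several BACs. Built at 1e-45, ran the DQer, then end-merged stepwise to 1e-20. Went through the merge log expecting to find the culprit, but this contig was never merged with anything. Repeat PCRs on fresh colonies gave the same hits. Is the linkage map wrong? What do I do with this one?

The linkage map is probably fine. With 31% Qs and markers separating cleanly into halves, my bet is a false join made in the initial build, which would explain the empty merge log. The DQer only tries a few stricter cutoffs, so a join with strong band sharing survives along with its Qs. About 20% Qs or more afterwards is a warning of chimerism in capillary fingerprint maps, but it doesn't hold everywhere, so check it against independent anchors.

Align repeat-masked end sequences from about ten clones per half, plus those at the junction, to a pear assembly, comparing identity on both chromosomes. A switch in best hits, with at least two clones on each side, confirms and locates the break. If everything favours one chromosome, sequence the discordant SSR products to see which copy you amplified. I'd only revisit the linkage map if those markers also have weak support or disagree with other pear maps.

The bridge may be a mixed fingerprint or chimeric BAC. Look between the innermost LG3 and LG11 hits for a point spanned by only one or two clones, especially any with nearly twice the usual band count. In a copy of the project, remove those and recompute the CB map at 1e-45. If it falls into two pieces with far fewer Qs, you have your answer. Otherwise, tighten this contig alone in steps from 1e-50 to about 1e-75, though a false join may well hold. Refingerprinting several colonies from a bridging clone will distinguish a mixed well from a true chimera.

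The other possibility is collapsed repeats or duplicated sequence, particularly as pear LG3 and LG11 are homoeologous. That would show up as an unusually deep stack of clones rich in Qs. Remove that stack, rebuild the flanks separately and leave the middle unplaced. Homoeology could also let one set of SSRs amplify the other chromosome's copy, although that alone wouldn't explain the Qs.

If the contig holds together but the anchors still point to two chromosomes, split it by hand, anchor each half by its own SSRs and return the uncertain clones to singletons. Check that each piece maps to one region. Cancel any confirmed bridge and annotate the break so your next end merge doesn't rejoin them. Then rank your other contigs by Q fraction, merged or not, and check the anchors on the highest, plus a few low-Q ones to see whether Qs predict chimeras in your map.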